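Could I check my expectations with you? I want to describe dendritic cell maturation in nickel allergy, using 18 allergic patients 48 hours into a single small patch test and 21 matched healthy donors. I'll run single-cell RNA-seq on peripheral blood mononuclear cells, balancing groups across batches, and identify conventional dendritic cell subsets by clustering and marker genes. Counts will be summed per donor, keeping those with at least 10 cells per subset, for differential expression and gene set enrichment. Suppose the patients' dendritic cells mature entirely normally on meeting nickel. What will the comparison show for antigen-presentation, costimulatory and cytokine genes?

The outcome depends on where the responding cells are at 48 hours. Nickel under a patch activates Langerhans cells and dermal dendritic cells in a small area of skin. As they mature, they upregulate CCR7 and either remain in local infiltrates or travel through afferent lymphatics to the draining nodes, where most die. Very few reach the blood. Circulating conventional dendritic cells are mainly immature recent arrivals from the marrow that have not visited the test site.

Could they be activated at a distance? That would require enough nickel or cytokine in the circulation to shift a substantial share of them. One small patch delivers little nickel systemically and normally produces a confined reaction, so this is unlikely, although widespread active dermatitis could add an unrelated inflammatory signal.

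The ten-cell threshold makes some donor profiles noisy, especially for the rare cDC1 subset, and summing counts would dilute any stray mature cell. This is secondary, however, because collecting more blood cells would still sample the wrong compartment.

With entirely normal maturation, the comparison should therefore show little or no difference in HLA genes, CD80, CD86, CD40 or cytokines such as IL12B and IL6, and no convincing enrichment of maturation gene sets. That result would not indicate impaired maturation. Describing the response requires biopsies or suction blisters from nickel and vehicle patch sites, ideally including an earlier time point before cells emigrate. Alternatively, stimulating each donor's dendritic cells with nickel in vitro would test their capacity to mature.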